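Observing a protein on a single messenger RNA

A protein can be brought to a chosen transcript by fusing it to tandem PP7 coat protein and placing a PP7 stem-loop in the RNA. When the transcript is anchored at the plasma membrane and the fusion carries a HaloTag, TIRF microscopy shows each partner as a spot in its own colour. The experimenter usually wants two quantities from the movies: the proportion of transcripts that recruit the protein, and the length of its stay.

The usual approach takes nanomolar affinity to imply minutes of binding, images slowly and bridges dark frames, which misses most visits and joins different molecules together. In living cells a visit to one loop lasts only seconds, and the loop is occupied again and again.

Residence therefore requires fast imaging. Use one loop, about 1 nM Halo ligand, 100 ms exposures and a frame interval no longer than about a tenth of the mean dwell. Bridge as few gaps as possible, and fit the on-times, allowing for the detection limit and truncated tracks. Disappearance from a visible RNA indicates dissociation if dwell is insensitive to laser power and falls with a weaker loop.

Recruitment requires its own movie. Label with about 100 nM ligand, image every 2 s for 5 min, and accept any transcript colocalised for at least 8 s once. This cutoff discards roughly nine visits in ten, so it must never be applied to dwell data.

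The reference mean of about 3.6 s rests on one construct in one cell line and should be remeasured in each new system.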